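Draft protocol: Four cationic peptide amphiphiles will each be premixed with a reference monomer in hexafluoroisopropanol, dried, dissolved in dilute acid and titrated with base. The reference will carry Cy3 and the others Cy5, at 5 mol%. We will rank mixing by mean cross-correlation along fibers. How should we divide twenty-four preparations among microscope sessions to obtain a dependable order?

Comments: Every repeat uses the same pairing of molecule and marker. If a marker changes its carrier's interactions, replication preserves the error. In yeast, the blue tag mTagBFP2 can give internal proteins a spurious surface ring, for unknown reasons, so repeats must include another tag. Here, dye effects could reproducibly promote the wrong partner, and we cannot predict which.

Reversing Cy3 and Cy5 can alter both the mean and distribution of amphiphile correlations, even at this loading and far from the β-sheet segment. Allocate the work accordingly.

1. Synthesize both conjugates of all five monomers.
2. Image eight co-assemblies, covering both assignments, on each of three days with fresh preparations.
3. Keep assignments separate, since averaging need not remove bias. Do not rank from images if reversal changes the order or rivals the differences between pairs.
4. Book additional time for unlabeled samples, and base the ranking on agreement between circular dichroism additivity tests and monomer-resolved hydrogen/deuterium exchange.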